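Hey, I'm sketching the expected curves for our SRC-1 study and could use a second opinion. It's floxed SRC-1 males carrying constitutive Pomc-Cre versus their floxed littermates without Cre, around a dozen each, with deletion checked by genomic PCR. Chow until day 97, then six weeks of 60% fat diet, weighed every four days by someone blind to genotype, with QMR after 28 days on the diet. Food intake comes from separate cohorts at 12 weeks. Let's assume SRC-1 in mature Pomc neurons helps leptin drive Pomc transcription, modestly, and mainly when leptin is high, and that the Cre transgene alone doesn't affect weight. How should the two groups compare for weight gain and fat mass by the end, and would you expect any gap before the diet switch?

I start from when this mechanism would matter. On chow, leptin is fairly low, so losing a modest boost to Pomc transcription should cost little. On 60% fat, leptin rises with adiposity, and controls should recruit a melanocortin brake that is weaker in the knockouts. That predicts slightly greater intake and a gap that accumulates over weeks.

My main hesitation is that constitutive Pomc-Cre acts in embryonic progenitors, some of which become AgRP or other neurons, and genomic PCR would not distinguish those cells. Early deletion also allows compensation. To reverse the prediction, though, SRC-1 loss would need a comparably strong opposing effect in that minority of AgRP neurons, or compensation would have to replace its function almost entirely. Nothing given suggests either, so I treat this as a limit on attributing the phenotype to mature Pomc neurons.

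I also think about pituitary corticotrophs, which express this Cre. A substantial change in corticosterone could alter fat gain, but feedback within that axis should buffer the loss of one coactivator. I would not redraw the curves for it.

I would sketch essentially overlapping curves up to day 97, then gradual separation over the first two or three weeks of the diet, with the knockouts gaining more. As a rough estimate, an extra 0.3–0.5 kcal stored daily would yield about 1.5–3 g over six weeks, mostly fat. QMR should show higher fat mass and similar lean mass, although at day 28 the gap will be smaller than at the end and may be borderline with a dozen per group. If the 12-week intake cohorts are still on chow, I would expect little or no difference there, since the extra eating should emerge on the high-fat diet.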